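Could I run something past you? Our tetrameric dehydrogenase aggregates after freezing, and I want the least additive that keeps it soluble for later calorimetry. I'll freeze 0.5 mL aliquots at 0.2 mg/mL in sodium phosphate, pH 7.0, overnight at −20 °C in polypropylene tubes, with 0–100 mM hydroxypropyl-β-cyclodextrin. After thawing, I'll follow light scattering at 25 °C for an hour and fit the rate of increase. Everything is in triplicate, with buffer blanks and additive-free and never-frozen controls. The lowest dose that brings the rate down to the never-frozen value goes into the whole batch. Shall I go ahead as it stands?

The buffer catches my eye first, because sodium phosphate can turn markedly acidic as its dibasic salt crystallizes during freezing. That may well be what damages your tetramer. Still, every frozen sample faces that stress, and any effect of the cyclodextrin on crystallization counts as useful protection, so the comparison remains fair. Scattering from the additive is covered by blanks at each dose, and its contribution to calorimetry can usually be handled by the dialysis and buffer matching you would do anyway.

The harder question is when the aggregation happens. Your measurement starts after thawing, but the protein meets ice surfaces, concentrated solutes and low pH well before that. Some damaged molecules may keep associating at 25 °C, in which case the slope would track the damage. But if most aggregation has finished before the first reading, a badly damaged sample will give a high, flat trace. Large particles settling out could even make it fall, and at 0.2 mg/mL, protein lost to the tube wall could reduce the signal further.

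Any of those could match the never-frozen rate and pass your rule. Triplicates would simply reproduce the result. The additive-free control might expose the problem if it is also flat, but a rising trace there would not prove that a flat one at another dose means the protein survived. Since you are picking the lowest passing dose for the whole batch, that ambiguity matters.

I would run the same series with one change to how you choose the winner. After the hour, spin each sample hard and measure the protein left in the supernatant against the identically treated never-frozen control. Take the lowest dose that matches that control in soluble recovery and in starting scattering, which you already record, as well as in slope. The rate alone might happen to select the same dose, but I'm quite sure it cannot establish by itself that your enzyme stayed in solution.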